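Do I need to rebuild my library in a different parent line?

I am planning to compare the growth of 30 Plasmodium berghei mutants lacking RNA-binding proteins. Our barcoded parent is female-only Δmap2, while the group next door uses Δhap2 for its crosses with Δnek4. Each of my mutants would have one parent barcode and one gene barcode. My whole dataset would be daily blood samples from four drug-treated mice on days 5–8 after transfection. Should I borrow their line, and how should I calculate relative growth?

You can keep your line. The reason to prefer Δhap2 arises in mosquitoes. When Δmap2 pools of P. berghei are crossed with Δnek4 in Anopheles coluzzii, the parent barcode falls short of its expected 50% of reads and becomes highly variable in oocysts and salivary gland sporozoites. People screening those stages should use Δhap2 and pilot it in mosquitoes.

Your dataset consists entirely of blood from days 5–8. In that window both backgrounds sit near 50%, so the usual growth analysis applies.

1. Pool the vectors in similar amounts, including a few reference knockouts known to grow normally. These give you a baseline for comparison.

2. Transfect the Δmap2 parasites, infect your four mice and apply your standard drug selection.

3. Collect blood at the same hour on days 5, 6, 7 and 8, so that the intervals are equal.

4. Extract DNA, amplify the barcodes and sequence them, keeping each mouse and day separate.

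5. For each sample, divide each gene barcode's reads by the total for all gene barcodes. Leave the parent barcode out of this total, because it is common to all the mutants.

6. Divide each mutant's fraction by its fraction on the previous day. Divide that ratio by the average ratio for the reference knockouts. A value near 1 means normal growth, and a lower value means slower growth.

7. Average the daily values within each mouse, then report the mean and spread across mice. As in any count-based assay, give little weight to ratios built on a handful of reads.

Describe the results as blood-stage growth in the Δmap2 background. Borrowing the neighbours' parent would add work to solve a problem at stages your experiment never reaches, so go ahead and transfect the line you have.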